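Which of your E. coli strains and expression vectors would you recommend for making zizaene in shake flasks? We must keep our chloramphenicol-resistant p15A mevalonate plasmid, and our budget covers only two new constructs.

I don't supply strains, but of the standard ones I'd choose BL21(DE3), with a codon-optimised vetiver zizaene synthase in a kanamycin-resistant pET vector. Its pBR322-type origin is compatible with your p15A plasmid. I'd start with its T7 promoter because trc can make too little synthase to keep up with a mevalonate pathway, though the gain may be small for a plant enzyme. Soluble synthase is the likeliest limit, so I'd spend the budget this way:

1. Make the first construct an N-terminal SUMO fusion in pET-28a. This enzyme tends to form inclusion bodies, and the tag helps solubility without needing to be cleaved.
2. Hold the second until you have results. If the protein is mostly insoluble or T7 expression stalls growth, try less IPTG and cooler induction first. If that fails, put the fusion in the gentler pTrc99A and compare titres in the same host. If it's soluble but both product and farnesol are low, add the FPP synthase gene ispA downstream instead.

Check your mevalonate plasmid's map before ordering. If it lacks ispA or idi, include them in the first construct, and if it stops at mevalonate, you'll need the whole lower pathway too.

Avoid pLysS, Rosetta and Lemo21 strains, which already carry chloramphenicol-resistant p15A plasmids. Tuner(DE3) is useful for finer IPTG control, and C41(DE3) is worth trying if induction is toxic. Neither costs you a construct. Plain DH1 and MG1655 work with pTrc99A, but you'd need their DE3 versions for pET.

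For the first run:

1. Grow three fresh transformants at 37°C in 25 mL TB with 1% glycerol in 250 mL baffled flasks, with 25 mg/L chloramphenicol and 50 mg/L kanamycin.
2. At OD600 0.6 to 0.8, cool to 20°C and add 0.1 mM IPTG, plus any inducer your pathway plasmid needs. Run a parallel set at 28°C.
3. Add 10% dodecane at induction, since zizaene is volatile. If you want to isolate the product, use 20% nonane or a hydrophobic resin such as Diaion HP-20, because dodecane is hard to remove.
4. Sample at 24, 48 and 72 hours for GC-MS with an internal standard, including an empty-vector control.

Keep a pellet from each flask, because a gel of the soluble and insoluble fractions will tell you how to spend that second construct.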